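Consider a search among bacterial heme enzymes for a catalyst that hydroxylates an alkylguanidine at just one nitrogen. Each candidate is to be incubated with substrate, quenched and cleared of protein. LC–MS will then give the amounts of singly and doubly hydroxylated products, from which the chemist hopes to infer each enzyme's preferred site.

A singly hydroxylated compound may derive partly from the doubly hydroxylated one. Quenched arginine oxygenase supernatants lose all their dihydroxyarginine within a week at room temperature and gain monohydroxy signal. Enzyme-free blanks cannot reveal such changes.

To check a new substrate, hold sealed portions of supernatant, with an internal standard, at room temperature. Quantify every product, isomer by isomer, immediately, one assay length later and after a week. Exclude from the evidence for site preference any isomer that grows fast enough, as the dihydroxy compound wanes, to explain its fresh abundance.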